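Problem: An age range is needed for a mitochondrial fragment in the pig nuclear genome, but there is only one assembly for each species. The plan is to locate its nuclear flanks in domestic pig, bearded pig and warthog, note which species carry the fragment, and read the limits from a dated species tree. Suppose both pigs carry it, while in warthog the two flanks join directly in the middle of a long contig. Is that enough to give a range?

An insertion found between the same flanks in two species was inherited from their common ancestor, however closely it now resembles mitochondrial DNA. The range rests on that fact alone, so these assemblies are enough.

Extra assemblies matter when an age is calculated from sequence divergence. In some pig assemblies, certain insertions differ from the mitochondrial genome by about 2%, against about 10% in most, which makes them look around five times younger. This plan uses no divergence value. The fragment counts as present at either identity, whatever produced the difference.

Solution: Take the split between domestic pig and bearded pig as the younger limit, and their split from warthog as the older limit. Absence is generally weaker evidence than presence, because a fragmented assembly can miss an insertion. Here, however, the warthog contig runs straight through the empty site, so the absence does not come from a gap.

Skip the comparison of identities and report the interval between the two splits as the age bracket.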